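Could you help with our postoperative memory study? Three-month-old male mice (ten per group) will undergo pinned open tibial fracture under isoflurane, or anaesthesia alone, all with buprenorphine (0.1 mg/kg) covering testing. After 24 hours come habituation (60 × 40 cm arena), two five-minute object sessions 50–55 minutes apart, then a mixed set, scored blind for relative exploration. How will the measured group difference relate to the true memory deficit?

The measured difference should reasonably reflect the recognition memory deficit caused by surgery, within the sampling error of ten mice per group.

Could a sore leg lower scores by itself? It would have to stop mice sampling the objects or steer them towards familiar ones. With a pinned tibia and analgesia, mice can walk by the next day, and five minutes is ample in an arena this size. Moderate slowing reduces visits to novel and familiar objects alike, so it largely cancels in relative exploration, and your scoring already supplies the total times to confirm adequate sampling. Both groups share isoflurane and buprenorphine, so a lower preference after fracture can be read as poorer memory.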